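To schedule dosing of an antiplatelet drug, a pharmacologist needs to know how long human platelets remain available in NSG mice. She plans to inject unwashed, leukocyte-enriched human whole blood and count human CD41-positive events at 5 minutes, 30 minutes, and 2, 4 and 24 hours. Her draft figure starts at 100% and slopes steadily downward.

Counts like these reflect only the cells circulating at the moment of sampling. Human cells start leaving mouse blood within minutes, and with this product some apparently return later. Each count thus combines permanent removal with temporary absence.

**Question 1. What shape should her figure have?**

It should rise above 100% during the first hours and then fall. Her 5-minute sample lies in the trough, so later counts are divided by an already depleted value. She should draw no opening dip, because that drop happens before her first point. The accompanying red cells also tend to climb over 2–4 hours, with few remaining the next day. Washing the blood weakens the rebound.

**Question 2. How should she measure what is available?**

She should match body weights and doses, since clearance appears saturable. She then mixes about 20 µl of washed fluorescent mouse red cells into each dose, confirms that the red cells themselves fluoresce, and measures the ratio of human platelets to this tracer before injection. A pilot sampled densely from 1 minute locates the trough. In the main experiment, she takes a fixed baseline, ideally at 2–3 minutes, and calculates at every bleed:

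Recovery = (platelet-to-tracer ratio in blood) / (injected ratio).

This needs no blood volume estimate. She reports it beside the raw and normalized frequencies, and checks any fitted half-life against the observed 50% crossing.

**Question 3. How should she interpret a normalized value of 150%?**

She first checks the tracer. If it is stable, returning platelets are likelier than sampling error. Supposing baseline recovery were 40%, that value would mean only 60% of the dose was circulating. The evidence for rebound is limited, its mechanism is inferred and its height varies, so her own pilot should set the dosing window.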